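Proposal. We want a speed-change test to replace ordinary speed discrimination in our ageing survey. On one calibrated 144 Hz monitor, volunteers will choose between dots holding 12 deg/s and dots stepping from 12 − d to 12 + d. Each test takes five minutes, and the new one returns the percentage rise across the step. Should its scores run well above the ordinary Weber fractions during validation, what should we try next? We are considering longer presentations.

Review. Differences between displays often spoil validation, but both tests share your calibrated monitor.

Before altering the stimulus, consider that the two scores are measured from different origins. One starts at the reference, while the other starts below it and finishes above. Whenever people can answer by checking one extreme against the reference, an extreme-to-extreme score doubles the difference they needed. Taking a percentage of the lower extreme enlarges it again.

A volunteer who can just distinguish 13.2 from 12 gets 10% on your old test. By attending only to final speeds, he can also pass a step from 10.8 to 13.2, for which you give him 22%. Someone at 20% gets 50%, so the disagreement grows in the very people your survey most needs to characterise. Comparing the changes within intervals is more efficient, but still requires a step about 1.4 times the ordinary threshold. You could lengthen or discard a perfectly serviceable test.

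The first thing to try needs no new data. Refit the responses against (end speed − 12)/12, the between-interval difference that corresponds to an ordinary Weber fraction, and read both tests at the same accuracy. I would make this the primary score now. Then estimate the new-to-old ratio within volunteers, with a confidence interval. Equal sensitivity predicts about 0.7 to 1, depending on strategy. Explore longer presentations only if the ratio stays reliably above 1.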